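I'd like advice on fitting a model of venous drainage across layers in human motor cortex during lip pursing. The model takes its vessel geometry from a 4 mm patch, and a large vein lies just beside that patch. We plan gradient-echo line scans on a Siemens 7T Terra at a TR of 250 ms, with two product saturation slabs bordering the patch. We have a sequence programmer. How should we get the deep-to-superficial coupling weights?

The weights will describe your patch only if the signal comes from it. On this system, two product slabs leave a line wider than their gap, and without phase encoding the neighbouring vein is summed into your depth profile. Closing the gap costs signal within the line. Scanner experience, though unquantified, suggests that much is gone by 4 mm.

Have your programmer build four Shinnar–Le Roux bands, which give about 4 mm and largely suppress leakage. Put the inner pair 3 mm apart (15 mm thick, time-bandwidth product 19, 7.8 ms, 110°) and add an outer pair (120 mm, product 2.7, 3.8 ms, 120°). Use 256 samples, maximum phase, 0.01% passband ripple, 0.1% stopband ripple and root flipping. SAR roughly triples, reaching the limit near a TR of 200 ms.

Shim and set transmit voltage at the patch. Acquire phase-encoded FLASH with and without saturation, record width, leakage and centre signal, and check SAR and residual fat. Then collect the task at 250 ms with the four bands, and fit your weights to those depth time courses.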